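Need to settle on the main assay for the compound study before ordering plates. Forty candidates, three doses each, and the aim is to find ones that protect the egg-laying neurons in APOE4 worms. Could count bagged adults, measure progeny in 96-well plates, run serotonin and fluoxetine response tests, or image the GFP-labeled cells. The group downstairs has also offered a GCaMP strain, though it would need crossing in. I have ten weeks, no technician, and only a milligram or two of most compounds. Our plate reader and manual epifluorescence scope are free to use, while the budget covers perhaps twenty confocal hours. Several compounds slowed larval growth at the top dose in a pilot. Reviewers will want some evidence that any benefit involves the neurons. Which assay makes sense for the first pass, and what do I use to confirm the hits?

I'd screen by counting bagged adults and confirm by imaging the GFP-labeled HSNs, including axon path, on your epifluorescence scope. Bagging is quick to score and closer to egg-laying failure than progeny counts, which also reflect fertility and growth.

Spend two weeks checking that vehicle-treated APOE4 and control worms separate clearly in 96-well liquid culture, which saves compound but can itself promote bagging. If they don't, use 24-well agar plates. Dose from late L4 to sidestep the growth delay, keeping DMSO matched at 0.5% or less.

In weeks three to six, screen twice, blind, with three 100 µl wells of about ten worms per dose. Score around adult day 3 and keep food plentiful, since starvation causes bagging. Check for progeny too, because a sterilizing compound will look like a perfect rescue.

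Use the remaining month on your best five, imaging about 40 worms per condition in three independent cohorts. Sterilize these with FUdR from late L4, since internal larvae may distort HSN. On day 3, blindly score the axon between soma and vulva for extra turns, diagonal stretches or hooks, which accumulate as egg laying fails. One right-angle turn or a straight ventral run is normal. Score blebs, beading and missing processes or cells separately, confirming cell loss by DIC because APOE4 dims the reporter. Soma size and brightness can mislead. Neither score is firmly established, so check both against bagging in unsterilized siblings.

Add the drug tests on those siblings: serotonin stimulates the muscles directly, whereas fluoxetine largely depends on HSN, so a restored fluoxetine response with an unchanged serotonin response supports neuronal benefit. That also gives you evidence if morphology barely changes.

Save the confocal hours for final images, and leave GCaMP for a follow-up, as crossing and setup would eat too much of your ten weeks.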